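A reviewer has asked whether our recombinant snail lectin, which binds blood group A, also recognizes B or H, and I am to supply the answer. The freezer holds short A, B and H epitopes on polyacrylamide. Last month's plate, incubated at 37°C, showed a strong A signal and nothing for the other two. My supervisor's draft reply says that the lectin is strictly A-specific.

I cannot sign off on "strictly" yet. We know that two particular products failed at one temperature. B or H might bind with different spacing, loading or core sugars, and proving that the wells were coated would not settle whether the lectin can engage them.

So I need A, B and H on both human serum albumin and polyacrylamide, preferably with their precursor chains, and I need the product specifications. I will lay out parallel plates for 37°C and 4°C, coated at roughly 10 µg/ml, with coating checks and sugar-free carriers for subtraction. Lectin titrations get compared within a carrier only. Any signal gets a competition test, starting at about 400 µg/ml soluble conjugate, against a non-binding control.

Then comes saliva from A, B and O secretors and from nonsecretors. Binding to B or O secretor saliva would not identify a ligand, but would leave my negatives unresolved.

The reply can say "no detectable binding" if both forms stay blank at both temperatures, controls work and saliva agrees. Specific, repeatable binding anywhere gets reported with its conditions.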